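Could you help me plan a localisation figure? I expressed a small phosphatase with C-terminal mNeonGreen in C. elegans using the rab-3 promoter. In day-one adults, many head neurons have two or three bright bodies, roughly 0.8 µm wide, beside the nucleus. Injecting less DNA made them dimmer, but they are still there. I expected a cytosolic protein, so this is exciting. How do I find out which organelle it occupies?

First establish that the phosphatase is responsible. Though monomeric in vitro, mNeonGreen can itself form largely immobile bodies of that size. They persist weakly even at single copy, so neither dilution nor an N-terminal tag settles this.

1. Express unfused mNeonGreen from rab-3 at matching brightness. Compare focus size and frequency in the same day-one neurons, avoiding saturation.

2. Replace the tag with monomeric EYFP, which remains diffuse on its own, and compare both fusions at similar, preferably endogenous, expression. Verify A206K. Ordinary EYFP and mCherry can both form foci.

3. Photobleach bodies and diffuse cytoplasm. Poor recovery suggests aggregates, although stable organelle association can look similar.

4. Then test compartment markers, including a lysosomal one, because tags can accumulate there.

Name an organelle only if the bodies remain with EYFP near native levels, are missing from the tag-only animals and coincide with its marker. Otherwise, label them possible tag aggregates. This behaviour has been examined only narrowly, without fusion partners, so your controls may yet show a real localisation.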